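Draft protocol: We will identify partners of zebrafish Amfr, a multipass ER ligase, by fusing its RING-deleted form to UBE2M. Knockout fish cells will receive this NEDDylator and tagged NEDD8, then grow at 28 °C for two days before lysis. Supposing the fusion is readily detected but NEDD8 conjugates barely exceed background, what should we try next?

Comments: Only one modest deletion is being tested. Its failure would not condemn larger ones, since what remains can disable an otherwise functional part. In protein mapping, partly removing a region can abolish activity that complete removal partially restores, possibly because the remnant misfolds.

Here the suspect is the retained membrane region, and the risk is discarding a usable method. Mammalian AMFR labels poorly as a RING deletion, for unproven reasons, yet its short cytosolic fragments label even membrane-anchored FAF2. Test whether the fish protein behaves similarly:

1. Fuse UBE2M to CUE alone and to CUE through G2BR.
2. Express these beside the original fusion and unfused Amfr.
3. Blot for expression, total conjugates and modification of a known substrate.
4. Continue only with fusions positive in both labeling assays.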